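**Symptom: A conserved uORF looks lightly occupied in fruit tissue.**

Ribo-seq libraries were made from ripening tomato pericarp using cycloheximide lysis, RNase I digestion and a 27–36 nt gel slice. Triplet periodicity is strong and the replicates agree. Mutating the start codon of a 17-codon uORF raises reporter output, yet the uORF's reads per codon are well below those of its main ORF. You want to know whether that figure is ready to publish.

**Possible cause:** The slice excludes footprints of about 21–25 nt, attributed to ribosomes with vacant A-sites. They persist in cycloheximide and are usually a minor class, but can make up about half of footprints. They can be enriched around starts and early codons, so a short uORF probably loses proportionally more signal than its main ORF. Periodicity and replicate agreement cannot reveal this loss.

**Remedy:** Recovering the short footprints matters most.

1. Titrate RNase I until sucrose gradients retain both monosome and disome peaks. Excise about 20–38 nt from monosomes and 50–75 nt from disomes.
2. For each read length, plot both ends around stop codons to define your size classes. Short and long footprints should share 5′ ends and differ by about 8–12 nt at their 3′ ends.
3. Verify that short reads are periodic. Normalize each class separately and look for short-read enrichment at starts, early codons and stops. A small short-read peak does not indicate failure.
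4. Calculate per-codon density on both ORFs for short, long and combined reads. Compare the combined uORF-to-main-ORF ratio with the long-only ratio to measure the bias.
5. Examine disomes separately, since ribosome pairs accumulate at many conserved uORF stops and also miss the usual slice. At stops, their 5′ ends lie about 30 nt upstream of the monosome 5′ end when collided, or 33 and 36 nt upstream when spaced by one and two codons.

**If you cannot remake the libraries:** Publish the ratio with its size window, stating that the true value is probably higher, though perhaps only slightly. Trimming start and stop peaks leaves any early-codon bias. Comparing against the main ORF's first 17 codons is a reasonable but untested sensitivity check.

**Caution:** Stop and leader enrichment rest on one laboratory's data, and results elsewhere are mixed. The uORF bias has not been directly tested, and individual uORFs can differ, so measure it in your fruit rather than borrowing a correction factor.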